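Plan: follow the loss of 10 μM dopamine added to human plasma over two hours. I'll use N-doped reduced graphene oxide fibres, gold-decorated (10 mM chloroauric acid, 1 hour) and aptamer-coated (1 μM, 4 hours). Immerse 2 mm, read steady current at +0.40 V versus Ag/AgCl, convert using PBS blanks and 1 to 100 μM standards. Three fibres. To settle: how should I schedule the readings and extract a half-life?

A steady current at +0.40 V sums everything that oxidises at or below that potential. Plasma typically contains roughly 200 to 400 μM urate and tens of micromolar ascorbate, and both oxidise on this kind of electrode by +0.40 V. The aptamer may enrich dopamine near the gold, but it is unlikely to seal the porous graphene surface. With urate at 20 to 40 times the dopamine concentration, even tenfold discrimination would leave a background two to four times the intended signal. Keeping that background below a tenth of the starting signal would require several hundredfold discrimination. PBS blanks and standards contain none of these interferents and cannot correct for them.

Subtracting a pre-spike plasma reading would work only if the background and sensitivity stayed constant. Over two hours, ascorbate oxidises, while proteins and dopamine oxidation products foul the surface. If the background is four times the dopamine signal, a drift of only about 12% equals the entire change expected over one half-life. All three fibres would share this bias.

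As planned, the readings will probably indicate far more than 10 μM and drift down towards a high plateau, giving a half-life that largely reflects fouling and background changes. No schedule alone will fix that. Instead, incubate spiked and unspiked plasma at 37 °C with controlled pH, and withdraw aliquots at 0, 5, 10, 20, 30, 60, 90 and 120 minutes. Quench immediately in cold perchloric acid with EDTA and an internal standard, then measure dopamine by HPLC with electrochemical detection against plasma-matched standards. Fit ln(concentration) against time and, if it is linear, report ln(2)/k, where k is the magnitude of the slope. If little is lost, report a half-life longer than two hours. The fibres become usable only if their readings, corrected with time-matched unspiked plasma and standard additions, agree with that assay.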